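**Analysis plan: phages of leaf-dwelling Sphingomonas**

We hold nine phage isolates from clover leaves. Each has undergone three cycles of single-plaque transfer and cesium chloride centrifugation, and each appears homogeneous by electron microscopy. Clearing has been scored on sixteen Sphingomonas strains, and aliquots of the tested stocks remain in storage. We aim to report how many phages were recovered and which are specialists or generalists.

Equating nine stocks with nine phages could undercount the collection and turn two specialists into one apparent generalist. Distinct phages of the same appearance can survive this purification together and share single plaques. The scant evidence does not tell us how often, so we will check every stock.

Our primary analysis will be deep sequencing of nuclease-treated particles, with de novo assembly of all clean reads. We will retain every viral contig, count circular genomes with their own terminase, portal and capsid genes, and inspect coverage and unmapped reads. A stock will qualify as one phage, within detection limits, if one genome explains essentially all viral reads.

Stocks with several genomes will undergo genome-specific PCR on several fresh plaque lysates and the uninfected host, plus a search for lysogeny genes. Single-marker lysates will be propagated and resequenced, and persistent partners reported as co-occurring.

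Dilution plating will verify each clearing. For mixtures, hosts will remain assigned to the stock until genome-specific quantitative PCR identifies which member rises above its input.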